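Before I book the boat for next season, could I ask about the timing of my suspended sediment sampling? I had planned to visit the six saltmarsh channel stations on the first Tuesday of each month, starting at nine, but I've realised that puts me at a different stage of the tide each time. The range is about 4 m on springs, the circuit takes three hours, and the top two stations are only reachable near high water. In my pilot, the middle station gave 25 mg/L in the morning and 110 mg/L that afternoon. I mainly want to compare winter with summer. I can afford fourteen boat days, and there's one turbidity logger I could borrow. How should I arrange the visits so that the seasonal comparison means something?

Book by the tide table, so that every visit falls at the same tidal stage on a similar-sized tide. Your pilot's fourfold change within a day could easily swamp a seasonal difference.

- Use six days in winter and six in summer, about a fortnight apart, and keep two for weather losses or logger work. Spring and autumn visits add little to your main question.
- Choose a narrow band of predicted high waters, within about 0.3 m if possible, that occurs in daylight in both seasons and comfortably floods the top stations.
- Start about two and a half hours before high water and work upstream in the same order, reaching the top two near high water. Each station then has its own consistent stage, although differences between stations will partly reflect timing.
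- Sample at a fixed depth, upstream of your wash, with some duplicates. Record wind and recent rain, and go whenever it's safe, since choosing calm days would understate winter levels.

Put the logger at the middle station for both seasons, recording every ten minutes at a fixed height, clear of the bed and submerged at low water if possible. It will show whether your high-water comparison holds across the tide and through storms. Clean it and take a bottle sample beside it on every visit. If the loan is short, aim for at least fifteen days per season to cover springs and neaps.

If the spare days survive, spend one per season sampling beside the logger every half hour through as much of a tide as you can. That calibrates turbidity to mg/L over a wide range, and it's also your fallback if the loan falls through.

In the analysis, treat each day as one replicate, giving six per season, because stations on the same tide aren't independent. And rinse the filters well with deionised water, as dried salt can badly inflate a 25 mg/L result.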